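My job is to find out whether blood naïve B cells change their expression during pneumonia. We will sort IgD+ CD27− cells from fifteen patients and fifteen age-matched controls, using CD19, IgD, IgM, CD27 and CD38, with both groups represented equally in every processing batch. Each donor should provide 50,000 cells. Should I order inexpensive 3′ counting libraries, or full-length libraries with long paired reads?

Batch effects are the obvious worry, but balancing the groups keeps them from masquerading as disease.

I am less comfortable that the cells get their name solely from the rule used to collect them. Such a rule can let in a second population, and illness can change how much gets in. The average then shifts even though no cell type has changed. Applying the rule again reveals nothing, because the intruders have already passed it.

My intruders would be memory cells with IgD and little CD27. If patients have more, I could report that pneumonia gives naïve cells a memory-like programme.

How likely is that? Computational gating of sequencing-based protein measurements (CITE-seq) can leave roughly 30% non-naïve cells (memory cells among them) in this gate, depending on disease. Yet limited evidence puts fluorescence-sorted cells from healthy adults at about 95% unmutated. The gap is unexplained and other labs' results are mixed, so I need to measure our own fractions.

That decides it for full-length libraries, from which I can reconstruct the receptor variable regions that 3′ reads mostly miss. For every donor I will count mutations per sequence as well as checking isotype, since unswitched memory cells also express IgM. Unequal contamination will call for sensitivity analysis or single-cell confirmation. Our gates stay as planned unless the receptors demonstrate contamination. Additional CD20, CD21 and CD24 gates cost many cells, have been tested only computationally, and do not remove the confounding.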